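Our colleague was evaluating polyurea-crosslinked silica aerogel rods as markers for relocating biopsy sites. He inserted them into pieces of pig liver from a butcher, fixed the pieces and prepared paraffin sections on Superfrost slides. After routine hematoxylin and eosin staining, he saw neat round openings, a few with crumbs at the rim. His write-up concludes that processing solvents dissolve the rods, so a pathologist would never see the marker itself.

Openings like these typically form when a slice of aerogel reaches the slide and then floats away in the first stages of staining, leaving the tissue behind. The material survives paraffin processing, so his slides do not establish that it dissolved. He should look for the rods in the remaining block faces.

The essential correction is to cut fresh 5 µm sections onto egg albumin-coated glass, where the aerogel can stay put until the coverslip is on. Switching to silane or poly-L-lysine is unlikely to help, because it sheds from those as well. He should take several sections, as the rods are hard to cut evenly.

Experience with albumin is limited, and he needs to verify it in liver. He should examine one section, alongside a section of unused rod, before dewaxing and after coverslipping. A rod absent at the outset suggests trouble in cutting or transfer, while one that disappears in between has come unstuck. Until then, the write-up should describe marker visibility as not assessable.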